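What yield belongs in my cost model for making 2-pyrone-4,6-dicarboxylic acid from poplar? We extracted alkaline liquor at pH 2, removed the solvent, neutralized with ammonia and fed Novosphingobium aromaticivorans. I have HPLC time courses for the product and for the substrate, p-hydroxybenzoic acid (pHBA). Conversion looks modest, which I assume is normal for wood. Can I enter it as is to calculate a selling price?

That price could blame poplar for losses caused by your workup. Such oils can consume roughly four ammonia molecules per pHBA, apparently through other acids, and inhibition can cut yield by more than half. Calculate your feed's molar ammonium-to-pHBA ratio first. If it greatly exceeds one, extract fresh liquor with ethyl acetate at pH 5.5, back-extract into plain water, concentrate, neutralize and recheck. Repeat the conversion with total ammonium below roughly 100 mM. Model that measured yield, including water evaporation costs, since support is limited and feeds beyond about 50 mM pHBA are unproven.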